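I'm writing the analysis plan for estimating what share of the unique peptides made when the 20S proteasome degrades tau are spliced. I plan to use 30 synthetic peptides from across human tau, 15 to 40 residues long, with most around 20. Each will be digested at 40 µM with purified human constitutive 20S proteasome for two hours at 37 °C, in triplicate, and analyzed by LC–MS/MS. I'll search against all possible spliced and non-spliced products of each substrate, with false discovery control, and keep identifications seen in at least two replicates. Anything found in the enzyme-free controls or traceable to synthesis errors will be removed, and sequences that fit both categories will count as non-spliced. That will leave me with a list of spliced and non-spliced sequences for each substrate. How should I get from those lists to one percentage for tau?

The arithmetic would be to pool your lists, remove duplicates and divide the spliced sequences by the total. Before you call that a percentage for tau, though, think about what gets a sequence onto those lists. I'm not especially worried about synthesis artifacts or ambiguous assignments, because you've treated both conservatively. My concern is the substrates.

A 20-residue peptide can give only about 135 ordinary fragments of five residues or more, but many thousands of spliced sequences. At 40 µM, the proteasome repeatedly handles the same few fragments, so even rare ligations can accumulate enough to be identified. Which fragments will those mostly be, and would tau supply them too? A single cut in a synthetic peptide releases two pieces, each carrying an end that you chose when ordering it. Within tau, releasing either piece would usually take two cuts. Your digests are thus likely to be rich in end pieces available for ligation, and their many combinations could push the spliced share well above the protein's. Removing duplicates or weighting by length would leave those products in the count.

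The better stand-in for tau is the set of products whose boundaries were all made by the proteasome. Write into the plan that any product retaining its substrate's first or last residue is tallied separately, whether it is non-spliced or carries that residue in either splice partner. Combine the remaining internal products across substrates, count each sequence once, and report the percentage that are spliced, with an interval from resampling whole substrates. Present that as your approximate value for tau, noting that it cannot include joins between distant regions.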